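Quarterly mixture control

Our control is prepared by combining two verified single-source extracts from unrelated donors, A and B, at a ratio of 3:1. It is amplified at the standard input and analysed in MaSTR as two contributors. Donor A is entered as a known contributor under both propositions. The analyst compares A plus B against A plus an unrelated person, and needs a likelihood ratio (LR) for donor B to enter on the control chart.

Most analysts would reach for the sub-source LR, and for this control that choice is sound.

1. Check that the run lists two contributors with A assumed. The preparation fixes the count, and assuming A leaves exactly one unknown position.
2. Review the peaks, mixture proportions and run diagnostics, because a poor amplification or fit affects any LR.
3. Record the sub-source value, which MaSTR calls the Simple LR. This statistic can be inflated when several unknown positions are open, particularly if one is surplus, because it does not keep a person in the same position across loci. Those analyses require the Overall LR, which averages whole-profile products over the unknown positions. Here B can occupy only one position, so that average is just the product of B's locus LRs. No correction is needed.
4. Repeat the run, expecting agreement within about tenfold, because the software's sampling varies between runs.
5. Plot the value and sign off the control if it lies within the established limits, since the chart is there to reveal drift.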